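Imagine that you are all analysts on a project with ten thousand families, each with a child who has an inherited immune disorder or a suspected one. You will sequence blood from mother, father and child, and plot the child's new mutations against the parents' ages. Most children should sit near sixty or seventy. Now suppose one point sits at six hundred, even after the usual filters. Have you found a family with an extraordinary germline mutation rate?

You can't tell from the count. We call a variant new because we fail to see it in the parents, and we have only looked in their blood. When most of a father's blood cells lose a stretch of the chromosome copy he passed on, he appears to lack variants his child inherited from him. The same goes for a mother. You get hundreds of false calls, and the usual filters let them through.

So plot those six hundred calls along the genome. Do they pile up on one chromosome? If so, calculate each parent's ratio of heterozygous to homozygous genotypes in that region. Look for a drop in one parent, and for a few reads in that parent carrying the supposedly new alleles. When the pile and the drop coincide, the calls are probably inherited, and you exclude the trio.

Don't throw out every high point, because real hypermutation lives up there too. Inspect the others' reads, remove poor-quality trios, and refit the parental-age model, since bad trios can hide a few real outliers. The children who stand out in that second fit are the ones you follow up for hypermutation.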